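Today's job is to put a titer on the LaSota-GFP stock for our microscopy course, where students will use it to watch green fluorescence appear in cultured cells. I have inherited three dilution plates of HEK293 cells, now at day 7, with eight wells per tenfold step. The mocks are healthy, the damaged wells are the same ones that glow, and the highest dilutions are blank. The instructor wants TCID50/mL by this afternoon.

Do I need Vero in VP-SFM? I would if this reporter were standing in for a vaccine construct, whose damage on HEK293 might be too faint to count. But the GFP stock is itself what the students will use, and fluorescence backs up the visual calls. I'll score these plates as usual. I take the log10 reciprocal of the last fully positive dilution, add the positive fractions from that dilution onward, inclusive, subtract 0.5, and subtract log10 of the inoculum in mL. That gives the instructor log10 TCID50/mL.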